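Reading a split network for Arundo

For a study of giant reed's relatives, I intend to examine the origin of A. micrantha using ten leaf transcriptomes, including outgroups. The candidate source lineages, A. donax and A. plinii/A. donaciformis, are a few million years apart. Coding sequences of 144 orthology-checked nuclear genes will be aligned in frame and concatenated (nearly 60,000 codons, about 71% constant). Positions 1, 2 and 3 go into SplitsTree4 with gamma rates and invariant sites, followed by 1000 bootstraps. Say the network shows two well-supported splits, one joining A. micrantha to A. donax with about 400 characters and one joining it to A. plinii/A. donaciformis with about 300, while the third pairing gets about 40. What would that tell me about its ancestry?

The informative comparison is between the two smaller counts. If A. micrantha were simply sister to A. donax, the 400 characters would reflect that history, and the other two pairings would arise from noise or ancestral polymorphism. Those two should then have similar support, yet they have 300 and 40.

Repeated substitutions at third positions could create conflicting characters. To explain this result, however, they would have to supply about 260 extra matches to one particular pairing. Lineages a few million years apart should differ at only a few percent of synonymous sites, so parallel changes will be uncommon and spread fairly evenly. The 40 characters supporting the third pairing give a rough measure of all such background. A sevenfold excess would require a severe shared rate or composition bias, which is unlikely among close congeners.

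Incomplete lineage sorting is more plausible at this depth, but it also predicts roughly equal support for the two minority pairings. Linked sites make the counts less independent than they look, so a few aberrant genes could matter. With 144 orthology-checked genes that is unlikely to explain the whole excess, and tallying support by gene would confirm that it is widely distributed.

The best reading is therefore that A. micrantha has reticulate ancestry, most likely from hybridization between a lineage related to A. donax and one related to A. plinii/A. donaciformis. The comparable support suggests substantial contributions from both, although 400 to 300 should not be read as an exact genomic proportion. The network alone does not date the event, identify the maternal parent, or separate allopolyploidy from homoploid hybridization or extensive introgression. Phased gene copies, chromosome counts and plastid sequences would address those finer questions.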